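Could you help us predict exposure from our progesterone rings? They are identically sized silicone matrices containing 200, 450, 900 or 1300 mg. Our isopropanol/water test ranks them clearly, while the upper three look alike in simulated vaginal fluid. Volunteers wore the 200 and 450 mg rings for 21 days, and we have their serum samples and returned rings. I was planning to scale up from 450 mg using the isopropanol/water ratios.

Those ratios could overpredict delivery substantially. Your matching aqueous curves suggest that vaginal fluid, under a millilitre, may saturate even while progesterone is being absorbed.

Assay the returned rings first. If the 450 mg rings kept most of their drug and lost far less than in isopropanol/water, provisionally assign that same released mass to both stronger rings. Confirm with worn 1300 mg rings, since a closed vessel can saturate when the body does not.

Then fit each sink curve, including samples before eight hours, to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 is the burst, A the fast pool and B the remaining load. Hold those amounts fixed, divide both rates by (1 + γ), and match mean release at day 21. Crucially, solve for γ separately at every worn loading, then interpolate for 900 mg.

Use the slowed rates in a population model fitted jointly to serum levels and released amounts. Support comes from a single product, so withhold an intermediate loading and aim to predict its total exposure and peak within 10%.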